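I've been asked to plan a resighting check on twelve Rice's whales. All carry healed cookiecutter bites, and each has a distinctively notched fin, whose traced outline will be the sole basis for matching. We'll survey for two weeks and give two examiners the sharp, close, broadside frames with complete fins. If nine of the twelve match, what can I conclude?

I'll be rejecting frames by a fixed rule, so I should ask whether some class of real evidence can't meet it. MRI software that drops dim areas as non-brain can drop real cortex darkened by EEG equipment. The equivalent with whales is throwing away oblique frames, where sunken bites can be clearest, probably because of shading.

That loss requires the scars to be doing the identifying, though. Mine contribute nothing to a match. I'm comparing outlines, which are distorted at an angle and incomplete when obscured, and all twelve animals have outlines worth comparing. This is exactly the job that the broadside rule was made for.

I'll screen as planned. Nine agreed matches would mean that at least nine of these whales were alive and in the area during the survey. I'd list the other three as not resighted.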